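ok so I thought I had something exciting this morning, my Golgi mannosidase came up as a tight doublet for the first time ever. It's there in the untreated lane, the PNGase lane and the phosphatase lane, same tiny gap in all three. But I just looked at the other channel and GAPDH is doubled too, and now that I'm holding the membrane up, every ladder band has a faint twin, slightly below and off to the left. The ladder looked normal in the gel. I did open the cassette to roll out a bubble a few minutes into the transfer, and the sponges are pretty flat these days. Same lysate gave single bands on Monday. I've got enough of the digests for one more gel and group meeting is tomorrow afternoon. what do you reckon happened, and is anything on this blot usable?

The membrane almost certainly shifted against the gel when you opened the cassette, so everything printed twice. Some protein had already transferred, and the rest landed in the new position. The ladder settles it, because it was normal in the gel and nothing in your lysate could give it a diagonal twin. Flat sponges would have made slipping easier. Sadly, the doublet isn't evidence of a second form.

The blot is still usable for showing that the mannosidase is present and for its approximate size, provided you read it against the matching ladder print. A PNGase shift clearly larger than the gap is believable too. I wouldn't quantify it or conclude anything about the phosphatase, since a small shift could be hidden.

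I'd rerun today, as there's time before the meeting:

- Use new sponges, or add filter paper until the cassette closes snugly.
- Equilibrate the gel in transfer buffer for 10 to 15 minutes, roll out bubbles during assembly, and leave the cassette shut once the current is on.
- Load all three samples side by side, with Monday's lysate if you have some left.
- Check the ladder and stain with Ponceau before blocking, so you know straight away that the transfer is clean. Wash the stain out thoroughly, as it can add fluorescent background.
- Incubate in primary overnight at 4 °C, then do the secondary and image in the morning.

Since these are your last digests, test the repacked cassette with a ladder-only gel first if you can spare a couple of hours. If that doubles too, borrow another cassette and sponges.

Should the rerun not be ready, show Monday's blot alongside this one, uncropped and labelled as a double transfer, and say that the digests are being repeated.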